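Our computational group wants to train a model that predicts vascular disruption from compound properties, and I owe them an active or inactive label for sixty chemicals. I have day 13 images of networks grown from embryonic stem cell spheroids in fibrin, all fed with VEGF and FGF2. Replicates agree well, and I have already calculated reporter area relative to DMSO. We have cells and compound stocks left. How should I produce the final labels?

Collect the missing medium condition before labeling anything inactive. Your cultures can probably form a similar amount of network without VEGF and FGF2, starting inside the spheroids with less outward sprouting. That change in route alters drug sensitivity. BMP inhibition can cost more area in basal medium, while other treatments do their worst with supplements. Your model would learn missed effects as true negatives, however well the replicates agree.

1. Pilot your line in both media, checking for networks in each and extra early sprouting with supplements. The evidence for this design is narrow and does not establish a 96-well format, so use your intended plates. If basal gels fail, find the least supplementation that sustains them.
2. Make serum-free basal medium from Advanced DMEM/F12, GlutaMAX and 60 µg/mL ascorbic acid, adding 5 µg/mL aprotinin to protect the fibrin.
3. Cast about 10–30 small spheroids in each 25 µL gel. Limit induction with 6 µM CHIR99021 to days 0–2.
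4. Expose gels to all sixty chemicals through day 12, both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. Replace medium every three days. Run the pair on one plate, since comparing new gels with old images would confound medium with batch.
5. Include vehicle for each medium. Try continued CHIR99021 as a shared inhibitor and 20 µM DAPT as a control that distinguishes them.
6. Photograph around day 6 and on days 12–14. Extract area, branch count, mean length and diameter, estimated as area/(count × mean length). Annotate sheets, rounded cells and missing endothelium, because reporter area need not represent vessels.
7. Normalize within each medium, and derive its cutoff from its vehicle variability. Test the compound-by-medium interaction across independent differentiations before calling an effect medium-dependent.

Label a chemical active if it scores in either medium, and inactive at the tested dose only if it scores in neither. Give the modelers both underlying results too.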